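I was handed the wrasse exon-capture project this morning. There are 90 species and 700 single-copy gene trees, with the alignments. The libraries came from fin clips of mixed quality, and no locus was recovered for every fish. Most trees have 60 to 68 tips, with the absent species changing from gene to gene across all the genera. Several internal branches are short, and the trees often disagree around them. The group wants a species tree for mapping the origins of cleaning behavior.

Hybrid weighted ASTRAL is my default, and its weakness is that it can fall behind unweighted ASTRAL-III once random absences reach about 80% per gene. The evidence for that is narrow, but with such data I would run Asteroid and unweighted ASTER beside ASTRAL-III, which can itself struggle beyond 90%. Loci confined to particular clades would send me to support-weighted ASTRID.

Here, about 64 tips out of 90 means that only around 30% are missing, and the gaps cross all the genera. That is comfortably within the 20–60% range where discounting unreliable quartets pays off. The default stands.

I will compute aBayes supports from the alignments and convert each value s to (3s − 1)/2. Weak branches stay in, since the weights will take care of them. Then I will run hybrid weighted ASTRAL on all 700 trees. Weighted ASTRID costs almost nothing as a routine second opinion, so I will mark any clades it disputes before passing the tree on for the behavior mapping.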